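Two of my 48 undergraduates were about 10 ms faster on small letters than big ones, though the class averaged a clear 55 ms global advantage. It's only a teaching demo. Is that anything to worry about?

No, that's just what you'd expect. People differ in their true global advantage, and a short demo adds plenty of noise. With, say, 40 trials per level and a trial-to-trial standard deviation of 100 ms, each student's difference has a standard error of about 22 ms. A 10 ms reversal is well within that, and a couple in a class of 48 is unremarkable. Keep both in the class average.

If you have five minutes, they make a useful teaching point:

1. Show an anonymous dot plot of all 48 differences, with lines at zero and 55 ms. The two will probably look like the tail of an ordinary distribution.
2. Add the confidence interval for the class mean and compare it with the much wider interval for one student, to show how an effect can be solid without appearing in everyone's score.
3. Ask the class to predict what would happen on a second run. The lowest and highest scorers will tend to move towards the average, which introduces regression to the mean.

If either student asks, tell them that their score means they were about equally fast at both levels that day. It says nothing diagnostic about them or their thinking style, and the effect shifts with things as mundane as how far they sat from the screen.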